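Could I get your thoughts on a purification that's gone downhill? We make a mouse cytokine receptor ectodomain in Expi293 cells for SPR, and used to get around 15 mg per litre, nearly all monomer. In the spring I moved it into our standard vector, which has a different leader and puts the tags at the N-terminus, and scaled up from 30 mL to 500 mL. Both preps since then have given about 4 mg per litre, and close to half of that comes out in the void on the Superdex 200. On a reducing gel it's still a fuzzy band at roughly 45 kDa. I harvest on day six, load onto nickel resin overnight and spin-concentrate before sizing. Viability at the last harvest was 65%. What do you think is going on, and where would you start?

I'd suspect the new construct first, with a stressed large culture adding to the damage. A different leader and N-terminal tags can reduce secretion, leave the signal peptide incompletely cleaved or disturb folding of the first domain. The fuzzy 45 kDa band is normal for a glycoprotein, but would hide both a retained leader and disulfide-linked aggregates.

Since vector and scale changed together, start by transfecting the old and new plasmids side by side at 30 mL. Harvest half of each on day four and half on day six, and purify them identically. Meanwhile, run any saved void and monomer fractions on a nonreducing gel. Disulfide-linked oligomers in the void would support misfolding.

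If only the new plasmid does badly, go back to the original leader and tag arrangement. If you need a capture handle for SPR, a C-terminal His and Avi tag also orients a type I ectodomain as it sits on the cell. Should the tags have to stay N-terminal, restore the old leader, add a flexible linker and check the junction in SignalP.

If both behave at 30 mL, look at aeration and harvest time. Viability of 65% is low enough for released proteases and debris to hurt. Use a vented 2 L flask for 500 mL, with shaking matched to the flask and orbit, or split it across smaller flasks. Harvest on day four or five, ideally above 80% viability. If both plasmids do badly, thaw fresh cells.

Handling is the third candidate, and sizing an aliquot before and after concentration will show whether the spin is responsible. Expi293 medium can strip ordinary nickel resin, so buffer-exchange first or use a strip-resistant resin, and blot the flow-through. Bind for one to two hours, remove the imidazole promptly and concentrate in short spins, mixing between them.

Your existing monomer may still do for SPR, provided it stays monomeric on reinjection and binds ligand like the old material.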